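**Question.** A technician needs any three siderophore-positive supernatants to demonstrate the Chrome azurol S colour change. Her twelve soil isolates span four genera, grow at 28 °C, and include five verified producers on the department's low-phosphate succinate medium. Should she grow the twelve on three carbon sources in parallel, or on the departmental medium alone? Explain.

**Model answer.** Applying one condition to unlike strains can understate those it suits poorly. Similarly, a routine acid treatment can release lipid A, a membrane component, efficiently from some bacterial strains but barely from another. Here, succinate can make a strong producer look negative, and low phosphate can depress yield, so some of the twelve may well be underrated.

That changes a decision only if strains must be ranked, negatives must be believed, or too few positives remain. She needs any three, and five already produce on this very medium. Missed producers cannot affect her demonstration. She should use the departmental succinate medium alone and take three supernatants that clearly change colour.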